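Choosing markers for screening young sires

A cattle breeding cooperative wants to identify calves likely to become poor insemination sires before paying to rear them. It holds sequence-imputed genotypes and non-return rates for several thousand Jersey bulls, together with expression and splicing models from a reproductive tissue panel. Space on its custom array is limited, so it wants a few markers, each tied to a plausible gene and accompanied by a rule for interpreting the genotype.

Both marker and rule depend on the mode of inheritance. For a fully recessive allele of frequency q, an additive test preserves roughly 2q/(1+q) of the chi-square signal, so an important locus may never reach the array.

Supplement the additive mixed model with codings 1/0/0 and 0/0/1, testing variants whose minor allele and relevant homozygote each exceed about 0.5%. Take the more significant recessive result per variant, negating effects from 1/0/0. Wherever this scan gives the stronger peak, use its unthresholded statistics in S-PrediXcan and colocalization. The dosage-trained models need no alteration, because one haplotype can change a transcript additively and fertility recessively. Other loci keep their additive statistics.

Select markers from Bonferroni-significant expression or splicing associations with PP.H4 above 0.8, and verify that conditioning on each marker removes its peak. If genotype plots confirm recessive action, the rule should flag homozygous calves as at risk and heterozygotes as carriers.

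Experience with this approach is limited, and choosing between codings inflates significance. Inspect statistics away from peaks before committing to an array design.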